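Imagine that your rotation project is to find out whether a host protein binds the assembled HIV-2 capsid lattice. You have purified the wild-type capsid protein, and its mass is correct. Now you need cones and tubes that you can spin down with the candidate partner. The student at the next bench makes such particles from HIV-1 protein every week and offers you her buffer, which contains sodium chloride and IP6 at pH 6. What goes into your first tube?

Glutamate goes in, because the anion decides whether HIV-2 capsid protein assembles. In sodium chloride, expect nothing, even at three molar with IP6. In one molar potassium glutamate, expect cloudiness within minutes. Include one millimolar IP6, add protein last to 200 micromolar, and incubate for an hour at 37 °C. Buffer with HEPES at pH 7.0, since the acidity that gives your neighbor cones would give you mostly spheres. Labs don't all agree on this, so try both salts yourself and confirm the shapes by electron microscopy.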